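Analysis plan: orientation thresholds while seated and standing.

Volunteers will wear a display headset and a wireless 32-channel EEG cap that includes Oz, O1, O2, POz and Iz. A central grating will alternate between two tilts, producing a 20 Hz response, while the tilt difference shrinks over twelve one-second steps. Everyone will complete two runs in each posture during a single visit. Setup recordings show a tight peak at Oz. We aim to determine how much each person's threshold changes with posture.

These recordings combine a focal response from visual cortex with background activity spread across the back of the head. A whole-head average reference leaves much of that background in place and can introduce jaw and movement artifacts from distant electrodes. Our primary reference will therefore be a small occipital cluster. It sacrifices some response but can cancel proportionally more noise, and that ratio determines the threshold.

1. We will repair bad channels first, since each cluster member supplies a fifth of the reference, and confirm the compact Oz peak on average-referenced maps in both postures.

2. We will subtract (Oz + O1 + O2 + POz + Iz)/5 from every channel. Oz then equals 0.8 times its difference from its neighbors' mean, approximating a Laplacian. Smaller amplitudes are expected.

3. Within each run, we will average trial waveforms step by step and then extract the Fourier amplitude at 20 Hz.

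4. We will calculate z by subtracting the mean amplitude of the 13–18 and 22–27 Hz bins and dividing by their standard deviation.

5. For each volunteer and posture, we will retain the electrode with the highest mean z across the six largest tilt differences. The five cluster waveforms will not be pooled, because they sum to zero.

6. Reading from large differences to small, we will take as threshold the last nonsignificant step with z above 2.33 in at least three of its four predecessors. Runs without such a step will count as failures. The posture effect will be the standing minus the seated threshold, averaged over runs.

Because the benefit is unconfirmed for this equipment, we will rerun everything with the whole-head average and compare z-scores, failures and between-run ICC(3,1), bootstrapping volunteers for intervals on the differences. Claims about perception or stability across days would need separate validation.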